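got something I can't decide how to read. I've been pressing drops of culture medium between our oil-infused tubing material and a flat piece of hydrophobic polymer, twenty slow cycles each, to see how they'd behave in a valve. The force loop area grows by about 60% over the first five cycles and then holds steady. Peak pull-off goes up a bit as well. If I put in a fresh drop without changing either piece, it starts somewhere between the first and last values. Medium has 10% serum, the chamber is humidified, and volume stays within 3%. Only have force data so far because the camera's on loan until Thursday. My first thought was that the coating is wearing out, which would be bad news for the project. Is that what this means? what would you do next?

Probably not. A rise that levels off and partly resets with a fresh drop looks more like serum protein adsorption. The part that resets is probably a protein film on the drop, and the part that persists is probably protein on the plain polymer, which pins the edge. Oil transferring to the polymer is next likeliest: if it only partly wets your polymer, it can form a ridge that pins the edge and widens the loop with the coating intact. Oil loss from your coating is possible, but wouldn't explain the reset alone.

You can separate these with force data:

1. Cycle to the plateau, then replace only the polymer and the drop. A return to the original loop clears your coating. If it stays high, try a fresh spot on the tubing with another new drop.
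2. Run serum-free medium or PBS on fresh pieces. Flat loops implicate serum, while similar growth suggests oil movement. To confirm transfer, dye the oil and look for it on the polymer.
3. Hold a fresh serum drop between fresh pieces for the duration of five cycles before starting. A high first loop means exposure time matters more than rubbing.

If the tubing is responsible, rinse it with buffer and retest, then re-oil. Recovery after rinsing suggests deposits, while recovery only after oiling suggests depletion.

On Thursday, watch which edge sticks. If it's the polymer's, consider infusing both valve faces. Design around the plateau force, and run a few hundred cycles before judging durability.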